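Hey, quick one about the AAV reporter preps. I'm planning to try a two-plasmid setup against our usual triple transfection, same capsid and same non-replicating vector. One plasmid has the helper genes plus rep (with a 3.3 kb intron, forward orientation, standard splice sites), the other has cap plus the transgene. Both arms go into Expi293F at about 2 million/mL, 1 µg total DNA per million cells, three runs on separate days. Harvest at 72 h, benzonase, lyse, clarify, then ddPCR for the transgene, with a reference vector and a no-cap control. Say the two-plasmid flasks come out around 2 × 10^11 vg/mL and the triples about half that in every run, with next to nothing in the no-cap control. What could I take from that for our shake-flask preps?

A 3.3 kb intron could reduce Rep expression if it spliced poorly. However, human cells routinely remove introns of that size, this one is correctly oriented with standard sites, and AAV production tolerates moderately reduced Rep. Any penalty large enough to matter is hard to reconcile with 2 × 10^11 vg/mL.

Residual plasmid could also inflate ddPCR, since the input is roughly 10^11 transgene copies per mL and nuclease added before lysis cannot reach intracellular DNA. Explaining the gap would require much of that input to survive, though, and the nearly empty no-cap control, processed identically with the transgene present, argues strongly against that.

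The reasonable reading is that the two-plasmid system gives about twice the packaged genome yield for this capsid and reporter under these shake-flask conditions. Easier co-delivery or more favourable gene ratios could explain it, and either is a real practical benefit at equal total DNA. That supports adopting it for these preps. Genome titre does not establish potency or the proportion of full capsids, so compare those on the first purified batch.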